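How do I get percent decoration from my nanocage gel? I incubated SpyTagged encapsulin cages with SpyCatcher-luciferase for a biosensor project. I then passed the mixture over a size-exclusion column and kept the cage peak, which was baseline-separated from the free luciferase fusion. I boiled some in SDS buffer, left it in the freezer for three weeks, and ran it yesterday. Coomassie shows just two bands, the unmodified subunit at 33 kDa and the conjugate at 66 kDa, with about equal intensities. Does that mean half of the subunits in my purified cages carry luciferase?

It is about one third, because Coomassie staining roughly follows protein mass and each conjugate weighs twice as much as an unmodified subunit. You can get the number from the gel you already have.

The three weeks in the freezer would matter if you had boiled the crude reaction. There is limited evidence that SpyCatcher can keep coupling in stored SDS samples, perhaps after refolding, and this makes decoration look better than it was. However, it takes both unreacted partners in the same tube. Your column removed the free SpyCatcher fusion before denaturation, which fits with your seeing only two bands. The remaining tags had nothing to react with, and SpyCatcher that is already bonded cannot take a second tag. You therefore have no reason to repeat the preparation or set up storage controls.

Go ahead with ordinary densitometry.

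1. Use an unsaturated image, with band intensities in the linear range.
2. Draw a box around each band and subtract the local background. Call the conjugate signal C and the unmodified subunit signal U.
3. Divide each signal by its molecular mass to obtain relative molar amounts. Here Mc is 66 kDa and Mu is 33 kDa.
4. Calculate the decorated fraction as (C/Mc)/(C/Mc + U/Mu). With equal signals, that is (1/66)/(1/66 + 1/33), or about 33%.
5. Multiply this fraction by the number of subunits per cage if you want the average number of luciferases on each particle.

The other common formula is 1 − U/U0, where U0 comes from an unreacted reference containing the same total amount of subunit. Matching that load is awkward after dilution and losses on a column, so the ratio within one lane is more convenient for you.

Report the result as the approximate decoration of the purified cages, since proteins differ somewhat in how much dye they bind.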